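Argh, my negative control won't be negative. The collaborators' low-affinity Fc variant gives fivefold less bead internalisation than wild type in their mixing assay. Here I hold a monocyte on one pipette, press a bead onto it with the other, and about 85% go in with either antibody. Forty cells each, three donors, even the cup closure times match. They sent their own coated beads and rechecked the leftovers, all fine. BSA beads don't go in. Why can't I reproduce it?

Your pipette is probably bypassing the step the variant is bad at. In a mixing assay, a bead must be captured during a brief collision, stay attached under shear and trigger a cup. Pressing it on gives weak bonds time to accumulate and may push cells to engulf beads they would otherwise leave outside. Closure times only describe successful attempts, so both results can be right. Use mixing to rank the antibodies and the pipette for mechanics.

Which step fails for your variant is uncertain, so run their mixing assay on your monocytes, matching temperature and medium across assays. Chill, split, and read bead fluorescence with and without an external quencher, checking that free beads go dark. Divide quenched by unquenched background-subtracted mean fluorescence of all monocytes to estimate the internalised fraction. Avoid percent positive, since one internal bead keeps a cell positive. For unquenchable beads, antibody-stain the external ones and count by microscopy. A lower fraction with the variant points to failure after binding.

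If fewer beads bind, test capture directly by touching beads to cells with minimal force for about 0.5, 2 and 10 seconds, retracting, and scoring adhesion over roughly 50 contacts per condition across several cells. A capture defect should fade with longer contacts. Also spin beads onto cells in a parallel sample. A gap that shrinks with spinning would support the contact explanation.

If mixing shows no gap in your hands, compare media and cells, particularly competing serum IgG and donor Fc receptor genotype. Then titrate both coating densities down, since avidity can mask low affinity.

For a negative control in the pipette assay, keep the BSA beads and add F(ab')2-coated beads or an Fc-silent variant such as LALA-PG. Those will also confirm that the uptake really depends on Fc.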